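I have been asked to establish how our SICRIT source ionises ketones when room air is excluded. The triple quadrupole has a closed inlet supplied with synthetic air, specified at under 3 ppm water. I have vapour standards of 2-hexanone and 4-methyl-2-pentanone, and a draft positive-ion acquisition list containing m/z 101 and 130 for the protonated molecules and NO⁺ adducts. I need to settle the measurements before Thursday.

Both listed ions could be nearly absent. It is tempting to think that removing water leaves NO⁺ in charge, but proton transfer can persist through m/z 29, probably N₂H⁺. The proton affinity of N₂ is 494 kJ/mol and small ketones lie around 810–840, so roughly 320–350 kJ/mol is released. That can shatter MH⁺ with the collision energy off.

I therefore need full scans, beginning with a blank from m/z 10 to look for 29 beside 30 and 32. I expect 45 and 55 from 2-hexanone, while the branched isomer may favour 59, 41 or 43.

Next I will bubble three quarters of the flow through pure water, wait at least eight minutes, and fragment 101 in argon near 20 V, leaving the source settings alone. If those products match the dry scans and the radical cation at 58 is weak, dissociative protonation is supported.

The reagent's identity is only inferred, so I will also react 29 with CO₂ at zero collision energy. A product at 45 would support N₂H⁺, though some HCO⁺ could remain.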